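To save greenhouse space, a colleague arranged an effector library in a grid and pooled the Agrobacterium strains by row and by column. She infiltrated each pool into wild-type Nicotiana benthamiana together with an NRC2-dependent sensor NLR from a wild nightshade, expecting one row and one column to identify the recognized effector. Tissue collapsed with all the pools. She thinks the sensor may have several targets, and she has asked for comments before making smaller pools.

Smaller pools will help only if the death depends on an effector, and nothing here shows that it does. All the pools share the sensor and the plant's NRC helpers. A transferred sensor can activate those helpers by itself, in which case even single effectors would all score positive. A milder promoter may not prevent this. I recommend the following order of work.

1. Infiltrate the sensor alone into wild-type and nrc2/3/4 leaves. Death confined to wild type points to the resident helpers. If both stay healthy, continue in wild type with smaller pools and controls lacking the sensor. If both die, these helpers are not the whole explanation.

2. If the resident helpers are implicated, move the screen into the knockout. Supplying a better helper to wild type would not remove them.

3. Put the nightshade's NRCs and the N. benthamiana equivalents under 35S, and try each in the knockout with and without the sensor. Look first at nightshade NRC2. This step matters most, because even a helper from the sensor's own species can cause death without an effector. Little is known about how common such mismatches are, so let this pilot decide.

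4. Verify that the quiet helper supports death with a known compatible sensor and effector, since a broken construct would be quiet too.

5. Repeat the screen with sensor and chosen helper in every spot, starting at OD600 0.2 and reading at three days. Include sensor plus helper as the negative control and the known pair plus helper as the positive control. Pooling can dilute an effector, so use one per spot if space permits.

6. Retest candidates singly, alongside an unrelated sensor with the same helper, which should leave the tissue alive.

Whether the sensor confers resistance must then be settled by infecting stable transformants.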